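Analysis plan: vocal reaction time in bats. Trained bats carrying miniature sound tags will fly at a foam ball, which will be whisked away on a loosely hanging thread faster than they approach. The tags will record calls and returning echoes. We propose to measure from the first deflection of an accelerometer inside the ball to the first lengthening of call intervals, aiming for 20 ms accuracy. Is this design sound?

Latency should be reported from three starting points: accelerometer onset, first echo change and range reversal. With porpoises chasing spheres on slack lines, onset can precede reversal by roughly 100 ms. That estimate has little evidence behind it and is only a risk for bats, but a much smaller gap would defeat our accuracy goal. Onset may come before anything the bat detects, while reversal may come after it.

We will synchronise ball and tag, filter to the bats' call band, and stack call-aligned envelopes into an echogram. On the first 10–20 pulls, we will compare onset, the earliest departure of echo range or level from trend, and the apex of the V-shaped range trace.

If the lead is large, we will add a few flights in which the thread is only drawn taut. Should bats respond more often than on flights without a pull, we will eliminate that cue or present latency as a range.

If they ignore the tightening, our main estimate will start at the echo's departure when that clearly precedes the apex. Otherwise, we will use the apex and state the lead.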